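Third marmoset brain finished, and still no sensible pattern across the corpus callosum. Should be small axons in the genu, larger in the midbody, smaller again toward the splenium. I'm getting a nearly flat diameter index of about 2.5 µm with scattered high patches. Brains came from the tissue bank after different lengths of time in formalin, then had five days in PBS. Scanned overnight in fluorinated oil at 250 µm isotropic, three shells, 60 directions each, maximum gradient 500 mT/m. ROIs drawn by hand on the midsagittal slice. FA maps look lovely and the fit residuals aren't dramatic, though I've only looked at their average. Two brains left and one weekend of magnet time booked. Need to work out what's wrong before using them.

You are most likely at the resolution limit. Most marmoset callosal axons are under 1 µm, while the floor at 500 mT/m is roughly 2 to 3 µm. Good FA doesn't imply diameter sensitivity. Check these in order using your existing data.

1. Simulate diameters from 0.5 to 4 µm with your timings, diffusivity and noise. If the small ones all fit alike, you need stronger gradients, ideally 1,500 mT/m or more, and may still see only the largest axons. More directions will barely help.
2. Check that the model suits fixed tissue. In vivo diffusivities or a missing immobile water compartment bias diameter, so refit with measured diffusivity and a dot term.
3. Map residuals by voxel and shell, and overlay the high patches on b = 0 images. Patches at edges, vessels or bubbles need tighter masks, while errors across a shell suggest model or noise floor problems.
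4. Compare T2 and SNR with time in formalin. Five days is a short wash, so start the remaining brains on two to three weeks of regularly changed PBS.

Keep the weekend for an already scanned brain, washed longer, and test the best simulated protocol at a stable temperature. If no achievable protocol separates the expected sizes, report restricted fraction and get calibers from electron microscopy.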